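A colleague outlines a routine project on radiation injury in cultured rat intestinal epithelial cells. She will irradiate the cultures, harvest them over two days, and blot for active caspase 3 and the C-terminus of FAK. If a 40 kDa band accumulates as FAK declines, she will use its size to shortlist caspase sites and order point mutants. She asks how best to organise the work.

First find out whether the band needs FAK. In etoposide-treated mouse fibroblasts, this pattern comes from FRNK, a C-terminal protein made from its own transcript. FRNK also rises in irradiated mouse stomach lining, so it is a risk to check in rat cells.

Knock out FAK through an upstream exon, preserving the internal transcription unit, then irradiate and blot beside parental cells and unirradiated controls. If the band still appears, it cannot be a FAK fragment, and RT-PCR for FRNK's unique noncoding exon comes next. Order the mutants only if the band requires FAK.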